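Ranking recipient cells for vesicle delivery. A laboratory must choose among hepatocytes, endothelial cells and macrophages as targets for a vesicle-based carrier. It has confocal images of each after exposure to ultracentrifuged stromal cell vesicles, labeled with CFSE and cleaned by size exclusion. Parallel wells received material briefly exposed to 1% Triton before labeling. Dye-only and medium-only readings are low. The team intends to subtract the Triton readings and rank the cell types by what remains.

The ranking depends on what the subtracted sample contains. Brief detergent treatment can leave fluorescence near the untreated level despite clean blanks, since surviving vesicles and labeled protein aggregates can both elute early. Subtraction could then erase real uptake, while ignoring the control could reward cells that ingest aggregates. Evidence is narrow, so first compare both eluates by particle counts, fluorescence and electron microscopy. Remaining bilayers call for trying stronger lysis, and fluorescent particles lacking bilayers for further purification. Until the source is resolved, subtract dye-only readings and rank only cell-associated labeled material.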